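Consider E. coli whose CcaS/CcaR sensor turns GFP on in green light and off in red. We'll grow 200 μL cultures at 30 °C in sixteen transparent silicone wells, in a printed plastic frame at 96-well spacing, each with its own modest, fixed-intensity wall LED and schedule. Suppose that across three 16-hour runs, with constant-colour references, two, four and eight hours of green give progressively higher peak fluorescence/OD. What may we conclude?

The signal begins as photons from a wall LED. Some are absorbed by CcaS in the intended culture, but most pass through, and transparent silicone lets some reach neighbours only 9 mm away. Stray green could raise expression in a red well, while stray red could lower it in a green one. However, CcaS responds to the balance of the two colours, and each well's own LED should dominate light that has spread, scattered and met the frame. To create the ordering, leakage would have to rival local illumination and line up with the schedules. It is more likely to compress the differences, and substantial green leakage would tend to show as induction in constant-red references when their neighbours switch.

Activated CcaS then phosphorylates CcaR, which drives transcription. Some of the resulting GFP is not yet fluorescent, because maturation takes time and oxygen, while mature GFP persists after the return to red and is lost mainly by dilution. These steps delay the peak and can flatten the response to long pulses. They make proportionality unlikely, but they do not create extra fluorescence without extra expression.

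Finally, fluorescence is divided by OD. Evaporation concentrates cells and GFP together, and modest LEDs should alter growth only slightly. Longer pulses do extend into denser culture, where slower growth dilutes GFP less, so growth phase can influence peak size. The constant-green and constant-red references pass through the same phases and show how much of the change depends on colour.

The supported conclusion is that green-light duration controls GFP output in this device, with longer exposure giving higher peak fluorescence per unit biomass from two to eight hours. This is a graded population response, best reported relative to the two references. It does not by itself establish linearity, equal responses in every cell or perfect optical isolation.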